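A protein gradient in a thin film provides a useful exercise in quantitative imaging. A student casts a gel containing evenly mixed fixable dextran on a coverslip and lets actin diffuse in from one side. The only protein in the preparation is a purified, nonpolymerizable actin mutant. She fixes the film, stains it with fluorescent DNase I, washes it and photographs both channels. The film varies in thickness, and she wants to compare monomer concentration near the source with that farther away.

Dividing the DNase I image by the dextran image is sufficient for this specimen. In cells, the same ratio can mislead, because the probe also attaches to mitochondria and to the pointed ends of actin filaments. Their contribution varies from place to place and must be measured in sister cells extracted before fixation. This film, however, contains purified actin that cannot form filaments, and it has no organelles. Neither extra binding site exists, so no extracted companion sample is needed.

The student should subtract background from each channel and exclude pixels where dextran is barely detectable. She then calculates R = DNase I/dextran for the near and far regions. This removes the effect of thickness, which would otherwise make a deep part of the film look rich in actin. The quotient R(near)/R(far) gives the comparison she wants and cancels the amount of dextran added. Repeating the measurement on independent films shows its variability. The result describes relative concentration and should not be reported in molar units.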